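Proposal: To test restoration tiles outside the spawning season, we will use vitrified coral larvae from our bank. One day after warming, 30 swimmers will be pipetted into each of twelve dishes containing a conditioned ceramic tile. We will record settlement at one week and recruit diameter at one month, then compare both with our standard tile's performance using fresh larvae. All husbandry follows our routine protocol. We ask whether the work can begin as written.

Review: Not every dose that is measured by number delivers the same amount. If one source has been through a process that subdivides its members, equal counts contain unequal quantities of living material, and later differences get credited to whatever the experiment meant to vary.

In this design, only the new tile receives vitrified larvae. These can apparently crack into fragments with normal shape and swimming, so 30 swimmers may hold the tissue of only 10 to 15 whole larvae. Smaller starters would probably make smaller recruits, and a good tile could be rejected. Small size need not prevent settlement, since unfrozen larvae from split embryos can settle and grow, but settlement after warming needs its own test.

I would begin only after two changes. First, run the standard tile alongside the new one, with swimmers from the same warmed pool assigned at random. Second, establish what you are stocking. Accept only normally shaped bodies that swim directionally, photograph an unbiased sample of about 100 with a scale, and estimate their volumes. Compare these with untreated larvae of the same batch and developmental age, which means photographing unfrozen siblings a day after the batch is banked. Report the median volume ratio, and if it is well below one, express settlement per swimmer stocked without claiming that each was a surviving larva.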